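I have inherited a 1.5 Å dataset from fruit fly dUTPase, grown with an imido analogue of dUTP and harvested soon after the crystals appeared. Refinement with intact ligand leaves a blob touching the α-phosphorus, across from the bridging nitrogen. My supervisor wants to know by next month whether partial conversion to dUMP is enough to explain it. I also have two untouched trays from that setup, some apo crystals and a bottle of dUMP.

The natural first move is to soak the bottled dUMP into apo crystals and borrow those coordinates. But that shows me how added product settles. Mine would have formed by in-line attack, with its new oxygen on the attack axis, and it might stay that way after the metal and leaving group are lost. A relaxed model would miss the blob, and I could wrongly reject the mixture.

The untouched trays are therefore what I need most. I will leave them sealed, add no analogue, and freeze crystals at several ages. I will call one finished when its omit map has lost the β- and γ-phosphates but keeps a sharp monophosphate. Starting from ligand-free coordinates, I will build that phosphate and confirm it in other crystals.

Then I can refine the early data with substrate at q and this product at 1 − q, both tetrahedral, taking q from the leaving-group density.

I will still do the soak, since the pose difference rests on a single enzyme. If the two agree, either will serve.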